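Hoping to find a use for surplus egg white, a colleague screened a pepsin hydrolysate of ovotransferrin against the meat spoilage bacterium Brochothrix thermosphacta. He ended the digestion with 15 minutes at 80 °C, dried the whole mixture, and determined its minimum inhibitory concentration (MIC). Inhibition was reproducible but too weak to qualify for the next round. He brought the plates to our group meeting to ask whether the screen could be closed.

The usual practice is to inactivate pepsin with heat and trust the resulting MIC, but this assumes that the antibacterial components survive. With lactoferrin digests, potency can fall about twentyfold despite the heat stability of lactoferricin, possibly because other fragments carry the activity. That evidence is limited and may not extend to ovotransferrin, so he should check directly. Repeating the heated preparation would only repeat any loss.

He should divide a new digest in two and heat one portion as before. Into the other he should slowly stir 1 M NaOH until the pH stays at 8.0. After matching final pH and salt, he should freeze-dry both whole and assay them with intact ovotransferrin and a salt-matched enzyme blank. All doses should refer to starting protein, all readings should use one endpoint, and SDS-PAGE should confirm digestion.

If the heated MIC is at least four times the unheated MIC across independent digests, heating is probably costing activity. One doubling is within noise. The screen should stay open until the unheated material has been judged.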